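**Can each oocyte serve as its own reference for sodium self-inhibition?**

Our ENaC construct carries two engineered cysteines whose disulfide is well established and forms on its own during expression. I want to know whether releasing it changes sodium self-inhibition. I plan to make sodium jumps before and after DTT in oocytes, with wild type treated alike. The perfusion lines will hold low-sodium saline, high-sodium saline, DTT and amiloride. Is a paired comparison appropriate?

Yes. The misleading current loss in ENaC crosslinking arises when oocytes are treated with peroxide: one engineered cysteine can then produce extra inhibition that DTT won't undo. That is why peroxide experiments need both single mutants, and sometimes a switch to copper.

Your bond is already formed, and none of your solutions contains peroxide, so that side effect has no opportunity to occur. Measure self-inhibition before and after DTT in each oocyte, and compare the paired change with wild type's, just as you planned.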